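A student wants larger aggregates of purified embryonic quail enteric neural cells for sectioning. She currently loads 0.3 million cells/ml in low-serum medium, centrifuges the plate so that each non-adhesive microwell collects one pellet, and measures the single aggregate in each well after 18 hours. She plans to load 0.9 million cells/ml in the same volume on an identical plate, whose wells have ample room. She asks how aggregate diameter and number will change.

Predicting smaller, more numerous aggregates would get both answers wrong. That expectation belongs to dense rotating suspensions, where the number of clusters is free to vary. Here each microwell gathers one pellet, so the usual geometry applies. Loading volume V at concentration C into W wells gives CV/W cells per well. With negligible division, incorporated fraction f and packed volume v per cell, diameter d satisfies πd³/6 = fvCV/W. If incorporation and packing stay constant, diameter scales with the cube root of concentration. She should expect the same number of aggregates, each about 1.44 times as wide.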